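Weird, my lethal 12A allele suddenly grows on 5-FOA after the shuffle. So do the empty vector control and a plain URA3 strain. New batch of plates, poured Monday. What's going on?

Your new plates almost certainly aren't selecting. A plain URA3 strain should die on 5-FOA, so this result says nothing about 12A yet. The likely causes, in order, are these:

1. The 5-FOA was left out, underdosed or never dissolved. Check the weighing and the stock. You want 1 g/L, and it dissolves slowly, needing warmth and stirring.
2. The pH is too high. Selection works poorly above about pH 4.5, so check a plate with a pH strip and use unneutralized synthetic medium near pH 4.
3. The base is wrong or too rich. YPD or a large excess of uracil weakens selection, so use yeast nitrogen base with about 50 mg/L uracil.
4. The 5-FOA was overheated or the stock has deteriorated. Filter sterilize it and add it to agar cooled to about 55°C.

Repour with those points covered, and streak the URA3 strain and a ura3 strain on Monday's batch, the new batch and an old or borrowed plate. In two to three days, good plates will grow only the ura3 strain, apart from a few resistant colonies. If only the borrowed plate works, try a different bottle of 5-FOA.

Then repeat the shuffle from your original transformants, with wild type and empty vector alongside. Cells from Monday's plates probably still carry the covering plasmid, so don't save them as shuffled strains.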